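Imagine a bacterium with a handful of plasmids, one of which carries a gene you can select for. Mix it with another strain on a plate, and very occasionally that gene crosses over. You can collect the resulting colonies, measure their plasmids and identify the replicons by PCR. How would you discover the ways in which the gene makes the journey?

You would probably reach for one familiar recipient. But another might give you a different main product, revealing a route you would have missed. That happens with one Salmonella donor carrying IncA/C and IncX1 plasmids. Experience varies from lab to lab, so find out for your donor. Grow independent cultures, share each among several recipients, and type the colonies. Do the products follow the culture? Add independent matings. Do they follow the recipient? Keep several. Report strain by strain, and even when they agree, speak only for those you tried.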